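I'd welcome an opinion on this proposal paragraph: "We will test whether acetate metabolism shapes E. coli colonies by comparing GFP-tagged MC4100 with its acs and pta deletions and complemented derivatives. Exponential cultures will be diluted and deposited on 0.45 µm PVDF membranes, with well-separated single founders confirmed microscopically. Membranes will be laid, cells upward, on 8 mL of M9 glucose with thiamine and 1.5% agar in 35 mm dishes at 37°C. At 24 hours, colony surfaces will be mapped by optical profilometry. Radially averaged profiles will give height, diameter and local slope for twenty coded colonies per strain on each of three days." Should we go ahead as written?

The membrane is the first thing I would question, since it sits between the cells and everything they consume. Its 0.45 µm pores should keep E. coli on top while passing glucose, salts and acetate. PVDF can bind protein, but it should not be a meaningful sink for acetate. A hydrophobic grade would wet poorly, although that would show up immediately as failed growth. The surface may alter spreading, but every strain shares it, and MC4100 is nonmotile, so effects of acetyl phosphate on flagella should not confuse the comparison.

Next I wonder whether the small dish imposes starvation or acidification. Assuming a usual glucose concentration, 8 mL holds roughly 15 to 30 mg, against colony dry masses of roughly micrograms. The agar is about 8 mm deep and phosphate-buffered, so bulk depletion, souring and drying are unlikely within a day. Local oxygen and acetate gradients are part of the biology being tested.

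GFP costs some growth and needs oxygen to mature, which could distort a fluorescence measurement of thickness. Here the tag is shared and shape comes from the surface, so that concern falls away. Profilometry can lose signal at steep edges, but it avoids flattening the colony with a coverslip, and radial averaging tolerates scattered gaps. The pta deletion may slow growth, yet measuring both height and diameter helps distinguish a smaller colony from a differently proportioned one, and complementation ties any difference to the gene. An acs effect might emerge later, so a negative result would apply to 24 hours only.

I would go ahead as written. I am reasonably confident that none of these materials or steps poses a serious risk of creating or hiding a strain difference at the stated time point.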